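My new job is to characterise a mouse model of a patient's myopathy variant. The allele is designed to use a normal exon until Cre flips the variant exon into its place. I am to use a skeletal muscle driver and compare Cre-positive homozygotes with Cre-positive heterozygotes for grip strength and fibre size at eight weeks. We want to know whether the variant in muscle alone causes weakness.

I am assuming that the unflipped allele works, and neither group tests that. If it makes too little protein, homozygotes could be weak through a shortage in nerve, muscle or anywhere else, while heterozygotes are covered by their normal copy.

Even a simpler design can fail. One floxed mouse Lhx5 allele, with intronic sites and no cassette, gives null-like brain defects without Cre. Its transcript remains detectable, so finding RNA would not reassure me. Whether our construct has any such trouble is something I must measure.

I need Cre-negative homozygotes and wild-type littermates in the same grip sessions and histology batches. I also need muscle protein stains from all four groups, taken before any fibres are lost.

If the Cre-negative homozygotes are abnormal, I will check by PCR for an inherited flipped allele. If there is none, I will report an impaired construct, and equal weakness with and without Cre will end the muscle-only claim. Today I will ask the animal unit to keep the Cre-negative pups.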